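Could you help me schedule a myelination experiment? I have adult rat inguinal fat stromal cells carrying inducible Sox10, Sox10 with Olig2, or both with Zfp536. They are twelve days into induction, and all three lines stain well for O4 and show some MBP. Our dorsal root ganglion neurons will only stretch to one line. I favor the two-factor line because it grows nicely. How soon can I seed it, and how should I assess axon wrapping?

Hold the neurons until you know which line converts. Sox10 alone gives O4 and growth without full conversion, while MBP, like MOG, CNPase and O1, is detectable in untreated stroma.

1. Continue induction in serum-free medium with EGF, bFGF and PDGF-AA, adding vector-only controls. The first converted cells need three to four weeks.
2. Fix sister plates at weeks four and six in 4% paraformaldehyde for ten minutes. Stain nuclei and myelin-associated glycoprotein (MAG), which is absent at baseline and appears unusually early here.
3. Threshold on vector-only wells and count MAG-positive cells with small bodies and branched processes across whole wells.
4. Choose by 100 × converted cells / intact nuclei relative to Sox10 alone, noting colony numbers because growth affects percentages. Expect only sporadic MAG with two factors. Enriching the three-factor line may take three months or more.
5. Seed the winner and look for individual cells ensheathing several axons. Check periaxin and myelin protein zero, because Schwann cells express MAG too.

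The support comes from a single laboratory, so let your controls confirm it. Compact myelin is not assured.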